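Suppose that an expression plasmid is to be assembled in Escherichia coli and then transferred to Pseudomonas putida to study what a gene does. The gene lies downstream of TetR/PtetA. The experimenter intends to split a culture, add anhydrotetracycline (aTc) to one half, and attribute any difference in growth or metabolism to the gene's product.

This comparison requires the untreated half to be off, and good behaviour in E. coli cannot establish that. There is a TetR/PtetA cassette that is regulated in E. coli yet virtually constitutive in EM42-derived P. putida, even on a low-copy RK2 plasmid. With such a construct, both halves express the gene, and a real effect can be missed. Findings vary among laboratories: other Tet designs give anything from twofold to several hundredfold induction in this species, sometimes under the same name.

Test the very cassette and backbone you will use, with GFP as the cargo. Grow three independent transformants of your strain, and three of E. coli as a positive control, for 2 h with and without 0.5 µM aTc. Measure fluorescence per OD, including empty-vector cells of each host, and calculate:

Fold induction = (induced − empty vector) / (uninduced − empty vector).

Bright uninduced cells make a poor control, and a ratio near 1 means they are always on. Choose the split-culture design when uninduced cells sit near background and induced cells are bright.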